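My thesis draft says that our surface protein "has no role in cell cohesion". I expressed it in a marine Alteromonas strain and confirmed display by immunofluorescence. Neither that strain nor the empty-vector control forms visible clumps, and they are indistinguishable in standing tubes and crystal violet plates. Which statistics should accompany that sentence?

Neither of your assays forces the cells against one another. Standing tubes score spontaneous clumping, and crystal violet scores material attached to a well. A protein that grips only after close contact could leave both unchanged, whatever statistics you use. For now, write that it "did not promote aggregation of suspended cells under these conditions", with cohesion after packing untested.

To test that, bring late exponential cultures to OD600 0.5 in medium. Centrifuge 5 mL portions in identical 15 mL tubes at 4 °C and 3,200 × g for five minutes. Without pouring off or mixing anything, transfer them to a room-temperature roller at 33 rpm. The pellet must start intact. Sample the top for OD600 at 0, 30, 45, 60, 90 and 120 minutes, then resuspend to verify comparable totals.

Run ANOVA with Tukey's test on curve areas from three or more independent experiments. Cohesion should lower the area. Claim a negative only if the difference's confidence interval fits inside a margin set beforehand. Typical effect sizes are unknown.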